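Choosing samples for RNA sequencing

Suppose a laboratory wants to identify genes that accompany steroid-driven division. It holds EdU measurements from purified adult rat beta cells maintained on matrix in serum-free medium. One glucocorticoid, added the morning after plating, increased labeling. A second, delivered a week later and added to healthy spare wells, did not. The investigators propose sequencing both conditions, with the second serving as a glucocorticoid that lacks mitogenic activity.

The second steroid first reached the cells on day 8. Such cultures can stop proliferating in response to glucocorticoids by day 6 despite good viability, so the proposed comparison confounds compound with culture age. Before sequencing, start both steroids and vehicle on day 1 in one fresh preparation. Renew every three days, label on days 9–12, and compare live counts with baseline and vehicle. Continued exposure sustains recruitment, allowing a late harvest. The second steroid qualifies as an inactive comparator only if it still fails while the first succeeds.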